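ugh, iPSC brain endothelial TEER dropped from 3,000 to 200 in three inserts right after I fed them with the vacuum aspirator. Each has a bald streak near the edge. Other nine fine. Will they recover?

Probably not in time to be useful. The aspirator tip almost certainly scraped the monolayer, and even a narrow bare strip short-circuits TEER. Small scratches can close in a day or two, but these cells repair poorly and rarely regain their full resistance.

- Feed the three gently and recheck at 24 and 48 hours. Discard any with a torn membrane or persistent gap.
- Run your experiment on the nine good inserts, since waiting could cost you their peak. Keep the scratched ones for staining undamaged areas.
- Next time, tilt the plate and remove medium with a P200 against the insert wall, leaving a little behind, then refill slowly down the wall.

If your protocol allows, skip feeding altogether once the barrier has formed.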